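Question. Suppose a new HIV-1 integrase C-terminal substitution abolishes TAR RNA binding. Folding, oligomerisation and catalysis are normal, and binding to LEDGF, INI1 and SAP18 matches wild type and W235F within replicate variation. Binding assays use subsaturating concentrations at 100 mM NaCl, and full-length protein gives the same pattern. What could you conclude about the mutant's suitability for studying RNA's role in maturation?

Model answer. One alteration is being used to represent the loss of one function. That misleads when a second function fails too and its effects are charged to the first. Disabling a secretory protein's export motif, for instance, can also prevent nearby sugar attachment in cell-free translation.

For integrase, the known danger is that RNA and INI1/SMARCB1 need the same residues. K264A/K266A and R269A/K273A impair both interactions, which folding, catalysis and LEDGF controls cannot reveal, so their defects cannot be assigned to RNA alone.

That ambiguity requires INI1 binding to fall. Here it is measured alongside RNA binding, under suitable conditions, and remains normal. This hypothetical mutant can therefore be called RNA-selective among the functions tested, and used in the ordinary comparison with wild type.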